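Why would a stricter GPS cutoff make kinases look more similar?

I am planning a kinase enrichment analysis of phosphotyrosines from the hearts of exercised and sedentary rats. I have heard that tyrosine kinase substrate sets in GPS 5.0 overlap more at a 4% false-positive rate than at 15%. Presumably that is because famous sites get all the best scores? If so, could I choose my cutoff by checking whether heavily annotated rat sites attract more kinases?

The rise is real for human tyrosine kinases, where tightening removes unshared sites disproportionately. Famous sites might explain it, but so might similar motif preferences. Your check won't decide anything, because widely catalogued sites also attract more kinases where tightening reduces overlap.

For rat, apply both cutoffs to known phosphosites and note coverage. For each kinase pair, divide shared sites by sites in either set, counting roughly 0.5 upward as high. If overlap declines or stays low, go as strict as coverage allows. If it climbs or stays high, analyse at both, retaining all kinases that share a signal.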